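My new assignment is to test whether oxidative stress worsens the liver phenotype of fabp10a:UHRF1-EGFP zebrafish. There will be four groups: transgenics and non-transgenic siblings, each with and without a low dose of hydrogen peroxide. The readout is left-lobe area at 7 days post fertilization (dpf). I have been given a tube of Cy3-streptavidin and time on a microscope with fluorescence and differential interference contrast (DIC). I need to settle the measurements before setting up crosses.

The biggest decision is which channel defines the liver. These transgenics can stain at 5 dpf and then show no Cy3 at 7 dpf, while siblings stain as usual. If I traced red throughout, I could call a liver absent when it is plainly there in green. If I dropped unstained fish, I could lose two of my four groups.

Why would the signal go? Streptavidin binds endogenous biotin, and my best guess is that too much UHRF1 strips hepatocytes of their specialised jobs, concentrating biotin among them.

I will therefore use EGFP for transgenics and Cy3 for siblings, which is reasonable given that the two yield similar areas in 5 dpf transgenics. It also puts treated and untreated transgenics on a single label.

Will EGFP still cover the whole lobe at 7 dpf? I expect it to be the better guide, though a hepatocyte promoter could go quiet in altered tissue and make a real deficit look worse. That would resemble the peroxide effect I am looking for, so I need anatomy too.

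My steps are these.

1. I will sample all groups at 5 and 7 dpf and fix them in 4% paraformaldehyde overnight at 4°C.
2. I will wash in 0.1% PBST, step up to 100% methanol, and leave them overnight at 4°C.
3. After rehydrating, I will block for 90 minutes at room temperature in 3% BSA in 0.1 M NaCl/PBST.
4. I will stain the groups in parallel with 1:500 Cy3-streptavidin in 0.1% PBST, overnight at 4°C in darkness, then wash three times.
5. I will collect red, green and DIC images and count unstained livers.
6. I will compare each fluorescent area with the DIC outline in every group.

If my chosen labels match DIC, I will use them and state which went with which group. If neither label matches, all four groups get measured by DIC.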